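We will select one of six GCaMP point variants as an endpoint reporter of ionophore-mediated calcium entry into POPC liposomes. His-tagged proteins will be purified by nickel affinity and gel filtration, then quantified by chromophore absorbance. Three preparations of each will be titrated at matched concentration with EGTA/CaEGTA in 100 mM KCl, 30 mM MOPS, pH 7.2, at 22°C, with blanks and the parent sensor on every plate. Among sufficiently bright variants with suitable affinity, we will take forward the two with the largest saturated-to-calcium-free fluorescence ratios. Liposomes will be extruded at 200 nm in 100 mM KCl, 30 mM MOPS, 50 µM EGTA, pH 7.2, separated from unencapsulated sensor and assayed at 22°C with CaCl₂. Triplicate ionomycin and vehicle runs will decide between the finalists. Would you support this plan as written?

What matters most is whether the plate titration ranks the variants under the conditions they will meet inside the liposomes. GCaMP responses depend on pH, ionic strength and temperature, and you have matched all three. A high fluorescence ratio could favour a dim sensor or one with unsuitable affinity, but you screen for both properties first. It could also favour a slow sensor, which would matter for brief transients but hardly affects an endpoint. Chromophore absorbance also keeps immature protein from distorting the comparison.

The trapped EGTA could compete for incoming calcium. However, a 200 nm vesicle at 50 µM holds roughly a hundred EGTA molecules, and ionomycin connects it to a much larger external reservoir. With CaCl₂ in ordinary excess over the chelator, this should delay the rise slightly without suppressing the final signal. The EGTA also usefully keeps trace calcium from raising the baseline.

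Ionomycin exchanges each calcium ion for two protons, so alkalinisation of the lumen could alter fluorescence. Yet 30 mM MOPS is near its best buffering pH here, and even 1 mM of calcium entry would shift it by only roughly 0.1 unit. That effect should be small beside the calcium response. The exchange is also electrically neutral, so no opposing voltage builds up to stall entry.

Finally, residual external sensor or leaky vesicles could respond without ionophore. Your separation step limits the former, and the vehicle runs reveal the contribution of both. Strong membrane binding is unlikely with zwitterionic POPC lacking nickel-chelating lipids, and any practical difference in encapsulation enters the final comparison, which uses the real assay.

I support the plan as written and would go ahead. I am fairly confident that the risk of choosing a misleading reporter is low, because the screen measures the property your endpoint needs under closely matching conditions.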